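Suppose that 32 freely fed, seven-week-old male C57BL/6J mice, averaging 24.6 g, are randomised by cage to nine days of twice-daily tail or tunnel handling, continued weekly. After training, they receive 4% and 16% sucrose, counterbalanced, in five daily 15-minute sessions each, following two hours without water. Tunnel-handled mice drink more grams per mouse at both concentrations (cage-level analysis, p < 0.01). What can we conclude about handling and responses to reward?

Randomising and analysing by cage lets us attribute the difference to handling. Might tunnel mice drink more just because they are bigger? These are freely fed males of one strain and age, allocated at random, so group mean weights should differ by a few percent at most, too little to plausibly explain a clear intake difference. Both groups also share the same mild water restriction, and counterbalancing controls for order. Intake reflects motivation as well as pleasure, so it does not isolate liking. We can conclude that tunnel handling increases sucrose consumption at both concentrations relative to tail handling, consistent with tail-handled mice being less responsive to reward.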